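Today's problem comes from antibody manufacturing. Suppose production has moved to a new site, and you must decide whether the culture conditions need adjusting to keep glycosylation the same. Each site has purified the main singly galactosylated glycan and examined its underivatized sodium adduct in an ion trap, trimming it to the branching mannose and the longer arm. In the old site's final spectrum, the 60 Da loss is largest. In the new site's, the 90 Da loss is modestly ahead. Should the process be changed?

A sodiated sugar's cross-ring pattern depends on how the ion was made, as well as on its linkage. Take one glycan with a longer 6-arm. Remove its core last, and the 60, 90 and 120 Da losses come out near 5:3.5:1. Remove its 3-arm last, and they come out near 4:6:1. The tallest peak has changed, although the sample is identical.

So before anyone touches a bioreactor, ask each site which cleavage came last. Then have both go back to the intact glycan and run the opposite order. Divide the 90 Da loss by the 60 Da loss. If both samples give around 0.7 with the core last and around 1.5 with the arm last, these spectra offer no reason to alter the process.

What would a real difference look like? A longer 3-arm makes the 90 Da loss at least five times each of its neighbors. Anything between your route's range and that threshold suggests a mixture.

Remember that these figures rest on slim evidence and can hide a minor isomer. Both sites should verify them with a shared standard.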